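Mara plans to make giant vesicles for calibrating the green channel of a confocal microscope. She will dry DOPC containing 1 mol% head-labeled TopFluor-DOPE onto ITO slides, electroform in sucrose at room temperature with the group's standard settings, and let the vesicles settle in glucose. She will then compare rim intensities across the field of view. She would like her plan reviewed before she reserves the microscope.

A hasty review would see the dye's name and wrongly predict an empty chamber. That failure belongs to DOPE/DOTAP carrying about 5 mol% of this label, which has to be swollen near 3 °C for three hours at a raised AC amplitude. Mara's film is DOPC with just 1 mol% dye, and the ordinary uncooled protocol is right for it. A chilled holder would add work that her calibration does not need. She should reserve the microscope and electroform at room temperature as planned.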